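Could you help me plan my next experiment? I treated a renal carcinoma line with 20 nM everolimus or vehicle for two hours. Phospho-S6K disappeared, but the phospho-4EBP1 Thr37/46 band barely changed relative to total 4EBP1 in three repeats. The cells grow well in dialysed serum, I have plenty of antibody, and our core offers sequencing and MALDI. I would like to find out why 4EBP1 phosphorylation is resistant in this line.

First establish whether it is resistant. Many Thr37/46 antibodies bind 4EBP1 carrying either one or both phosphates. A molecule that loses one stays visible, so the double form can collapse while the single form rises beneath a steady band. Use your antibody to collect both forms, then separate them by mass.

1. Grow cells in light or heavy Lys8/Arg10 SILAC medium until fully labelled. Give light cells vehicle and heavy cells everolimus, then mix equal amounts of lysate protein.
2. Check that your protease preserves the epitope and leaves both threonines on one peptide. Calculate masses, including missed cleavages, adding 79.97 Da per phosphate.
3. Denature, reduce, alkylate and digest 100–200 µg, then desalt on C18.
4. Capture overnight at 4°C with your blotting antibody covalently coupled to magnetic beads. On separate beads, capture an unmodified 4EBP1 peptide to report abundance.
5. Wash with PBS, 10 mM ammonium bicarbonate and water, beginning with buffered 1 M KCl if background is high.
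6. Elute as small MALDI spots using CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid. Confirm identities in reflector mode and quantify in linear mode.
7. Pair the peaks, allowing 8 Da per lysine and 10 Da per arginine. Divide each form's heavy/light ratio by that of the unmodified peptide.

Above all, report the single and double forms separately. A fall in the double form shows a response, whatever the band does.

Run replicate captures, check that missed-cleavage versions agree, and confirm that swapping labels inverts the raw ratios. Locating a lone phosphate requires MS/MS, and relative peak heights do not give occupancy because the forms can be captured and ionised differently. Evidence for this masking is limited, so blot the same lysates before mixing to see whether it explains your result.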